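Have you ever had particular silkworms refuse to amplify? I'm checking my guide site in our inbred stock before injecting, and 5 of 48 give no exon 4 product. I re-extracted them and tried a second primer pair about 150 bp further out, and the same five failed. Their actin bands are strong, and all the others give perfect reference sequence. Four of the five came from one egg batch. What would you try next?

My best bet is that your stock carries a deletion or large insertion around exon 4, and those five have no normal copy. Transposon insertions are common in silkworms, and the egg batch clustering suggests inheritance. A divergent haplotype is next, though it would have to defeat both primer pairs. Strong actin and repeat extractions make poor DNA unlikely.

I'd run these on the five, with two good animals as controls:

- Amplify short pieces of exons 3 and 5. If those fail too, step outward to find the edges of a deletion.
- Run long-range PCR between the nearest working sites, allowing 10 to 15 kb. A shorter product suggests a deletion, a longer one an insertion, and a normal size primer mismatches. Sequence whatever you get.
- If nothing spans the gap, use inverse PCR or long-read sequencing on one animal.
- Sequence cDNA between retained exons to see what the transcript lacks.

Check whether the gene is on Z, too. Females would then need only one variant copy to fail, so I'd expect mostly females among the five.

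Some of your 43 clean readers are probably carriers, since only their normal allele would amplify. For injections and controls, breed single pairs that test negative by a PCR specific to the variant or, for a deletion, show two copies of exon 4 by qPCR against a single-copy autosomal gene (one in females if Z-linked). Otherwise, an edit opposite this allele will look homozygous. Screen even if you move the guide, because the variant may itself be a knockout and give some controls the mutant phenotype.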